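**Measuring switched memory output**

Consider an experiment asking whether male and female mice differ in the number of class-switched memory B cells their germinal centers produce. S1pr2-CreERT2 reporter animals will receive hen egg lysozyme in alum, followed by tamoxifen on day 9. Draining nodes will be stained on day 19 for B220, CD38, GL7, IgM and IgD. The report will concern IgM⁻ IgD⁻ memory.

Most investigators would simply count labeled, switched memory cells, and here that is correct. Trouble arises when all labeled memory is called germinal center-derived. The driver also marks activated B cells, and some labeled memory has divided little and may originate elsewhere. Laboratories report differing results, so that broader claim needs checking locally.

This question, however, concerns only switched cells, and selecting them already excludes nearly all the little-divided population. Count labeled CD38⁺ GL7⁻ IgM⁻ IgD⁻ B cells per node and compare switched memory between the sexes.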